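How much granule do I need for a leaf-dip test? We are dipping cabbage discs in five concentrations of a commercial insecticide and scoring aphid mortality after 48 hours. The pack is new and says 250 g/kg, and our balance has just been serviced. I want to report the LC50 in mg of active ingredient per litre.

Most people would weigh from the label, but actual content can be tens of percent higher or lower. That shifts every concentration, and your LC50, however good the balance is. Published checks are few, so test your pack. Assay three representative portions by validated chromatography against a certified standard. Then weigh product (g) = target (mg/L) × volume (L) ÷ measured content (g/kg). Sample each stirred dip as you use it, analyse those samples too, and fit mortality against the measured concentrations.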